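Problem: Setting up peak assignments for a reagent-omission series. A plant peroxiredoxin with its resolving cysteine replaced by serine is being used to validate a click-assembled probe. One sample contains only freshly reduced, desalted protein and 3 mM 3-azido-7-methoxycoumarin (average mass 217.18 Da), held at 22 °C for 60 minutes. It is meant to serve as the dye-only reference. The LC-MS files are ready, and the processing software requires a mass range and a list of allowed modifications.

The usual first move is to center a narrow range on the parent and allow no modifications, because nothing in the tube can click. That can hide real products. A reactive cysteine can attack a millimolar aryl-type azide within an hour at room temperature, with no copper or alkyne, releasing nitrogen and forming a sulfenamide. Process the files as follows, measuring every shift from the reduced protein.

1. Widen the range in both directions, for example from 100 Da below the parent to 400 Da above it.
2. Enter unmodified protein at 0 Da, but do not let the software assume that the largest peak is the parent.
3. Enter the sulfenamide as the average azide mass minus 28.01 Da, which here is +189.17 Da. An adduct that keeps its azide group is not expected.
4. Enter sulfur loss at −32.06 Da. Set the tolerance tightly enough to separate this assignment from dehydroalanine at −34.08 Da.
5. Compare with a vehicle-only sample and with protein whose thiol was blocked before the azide was added. Neither should show the two products if they depend on free cysteine.
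6. Reacquire with gentler source settings. The origin of sulfur loss is unsettled, but if that signal drops as the adduct climbs, the adduct is probably fragmenting in the instrument. Its peak alone then underreports the reaction.
7. Sample several incubation times at 3 mM to find how far the reaction goes.
8. Prepare a new dye-only reference with an azide-free analogue, such as the matching amine. The finished triazole probe has no azide, so the precursor can show labeling that the fluorophore itself would not cause.

These assignments rest on one exceptionally reactive cysteine and one azidocoumarin, backed by known thiol chemistry. They justify searching for both products, but do not predict yields or establish the reaction for typical cysteines, alkyl azides or micromolar doses.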